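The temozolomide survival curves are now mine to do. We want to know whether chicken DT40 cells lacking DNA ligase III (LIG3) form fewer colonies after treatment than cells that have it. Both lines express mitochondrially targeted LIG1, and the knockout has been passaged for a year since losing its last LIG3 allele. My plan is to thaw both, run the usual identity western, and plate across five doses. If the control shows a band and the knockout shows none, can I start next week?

I should take the blot at face value and plate the cells.

The occasion for distrusting a LIG3 western is the first few days after conditional deletion in chicken cells. There, extract ligation activity collapses by days 2 to 3 while the band lingers, and waiting for a blank lane runs into apoptosis around day 4. Labs differ on that result, so with a freshly induced culture I would check it by blotting and assaying the same extracts.

My knockout, though, lost its gene a year ago. Whatever LIG3 it held then, active or inactive, has been diluted through hundreds of divisions, and there is no template for making more. There is no leftover protein for the blot to misrepresent. Nor am I racing cell death, because mitochondrial LIG1 keeps the line growing. The control carries that ligase too, so the comparison asks what LIG3 contributes in that shared background.

With a band in the control and none in the knockout, I'll seed all five doses next week.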